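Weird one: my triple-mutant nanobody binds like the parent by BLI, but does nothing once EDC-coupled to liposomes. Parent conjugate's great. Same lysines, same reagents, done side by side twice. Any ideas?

My best bet is that the mutations changed how it couples, which can happen even with identical lysines. Substitutions, especially charge changes, probably alter nearby lysine reactivity or how the protein approaches the negatively charged membrane. That can favour attachment through a lysine near the paratope, or reduce loading altogether.

If any introduced Asp or Glu, EDC could also modify or crosslink the binding loop, particularly in a one-pot reaction. Activate the liposomes with EDC/sulfo-NHS, desalt, then add nanobody.

Alternatively, the mutant is less stable and unfolds on the membrane, which BLI wouldn't reveal.

First, run both purified conjugates on SDS-PAGE to compare protein per lipid. If mutant loading is low, screen coupling pH from 6.5 to 8. If it's normal, suspect orientation, but check melting temperatures and repeat BLI on EDC-treated free nanobodies.

For loading, orientation or stability trouble, I'd switch both parent and mutant to one defined attachment site, which holds the paratope clear of the surface. Use a biotinylated C-terminal Avi-tag on neutravidin liposomes, or a C-terminal cysteine and maleimide-PEG lipid, and compare at equal loading.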